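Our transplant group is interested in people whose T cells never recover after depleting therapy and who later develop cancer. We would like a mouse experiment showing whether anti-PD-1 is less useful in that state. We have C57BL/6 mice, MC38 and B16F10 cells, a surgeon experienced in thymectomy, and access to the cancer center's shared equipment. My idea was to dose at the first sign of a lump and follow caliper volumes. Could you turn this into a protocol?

The treatment setting matters most. Just-palpable MC38 can respond despite severe depletion, so your schedule could miss a real defect.

1. Inject 200 µg anti-Thy1.2 intraperitoneally, thymectomize a week later, and allow six weeks of recovery. Confirm T-cell counts below 20% of sham values. Thymectomy alone leaves roughly 40%, a milder deficit better examined with B16F10.
2. Implant 100,000 MC38 cells subcutaneously in the thigh.
3. Pilot anti-PD-1 alone versus isotype in both hosts at several sizes, including 100–200 mm³. Labs get conflicting results with larger tumors. If a size separates your hosts, use it.
4. Otherwise, randomize each host to antibody or isotype at 100–150 mm³, calculated as length × width²/2. That day, day 0, give all arms 12 Gy locally with the body shielded, plus cisplatin once at 4 mg/kg intraperitoneally. This probably releases antigen and makes T-cell expansion in the nodes the bottleneck.
5. Inject anti-PD-1 or isotype at 10 mg/kg intraperitoneally on days 2, 5 and 8.
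6. Measure three times weekly until your approved humane endpoint. Test host × treatment × time on log volume in a mixed model. The prediction is benefit in shams and none in severely depleted mice.
7. In separate animals on days 6, 9 and 12, count PD-1-positive and PD-1-negative tumor CD8 cells separately, because bystanders can keep totals looking normal. In draining nodes, record absolute numbers of CD44-positive, PD-1-positive CD8 cells, since percentages can hide a fall.

The combined regimen rests on little evidence, so pilot it too. In shams, chemoradiotherapy should delay growth only temporarily, and anti-PD-1 should clearly add to it. Without that benefit, comparing hosts tells you nothing. If both respond equally, try a more demanding setting before dismissing lymphopenia. Report everything you tried, and limit conclusions from this regimen to blockade after chemoradiotherapy in mice.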